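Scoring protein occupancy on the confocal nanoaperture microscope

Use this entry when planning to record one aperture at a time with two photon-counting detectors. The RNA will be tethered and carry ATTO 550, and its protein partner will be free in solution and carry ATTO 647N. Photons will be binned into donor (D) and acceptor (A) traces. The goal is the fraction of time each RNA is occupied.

With the acceptor on the free partner, red light need not mean energy transfer. Acceptor-only drift inflates A/(A + D) in Cy3/Cy5 waveguide recordings of S15 and can fool a midpoint cutoff. Check for it here too.

1. Flag acceptor movement over a level donor, because binding must change both.
2. Discard donor blinks and bleached stretches, which can resemble quenching.
3. Estimate the no-FRET donor level, D0, from the upper plateau's median, to provide a reference.
4. Compute M = A × (D − D0)², which suppresses acceptor-only light.
5. Give each trace one threshold clear of noise. Try 12.5–25% of bound M in the cleanest stretch, as calculated for half-occupied bins.
6. Verify opposing steps at entry and exit. M is workable for S15, with no proven accuracy advantage over manual cutoffs, and needs checking on this instrument.
7. Run donor-labeled nonbinding RNA with the working protein concentration. Calls there mean blinking, D0 and the threshold need review.
8. Compare with midpoint scoring, including the most unsteady traces, to expose distorted calls. Retain the midpoint if they agree, and adopt M if midpoint events lack donor drops.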